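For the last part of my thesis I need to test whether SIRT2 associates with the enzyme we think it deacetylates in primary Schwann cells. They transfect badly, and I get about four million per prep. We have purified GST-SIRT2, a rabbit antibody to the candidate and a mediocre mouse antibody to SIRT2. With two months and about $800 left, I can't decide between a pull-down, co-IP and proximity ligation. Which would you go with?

I'd go with the pull-down. You already have the bait, it needs no transfection, and detection depends only on your rabbit antibody. Co-IP can lose a brief enzyme-substrate contact, while proximity ligation would consume most of your money and rely on the weak SIRT2 antibody.

For the first attempt:

- Before harvest, treat half the cells with 10 mM nicotinamide for 24 hours, checking viability, and half with vehicle. Your candidate may otherwise be already deacetylated and bind poorly despite a strong input band. A more SIRT2-selective option is 10 µM AGK2 for six hours. Pool two preps if necessary.
- Lyse in about 300 µl of 50 mM Tris pH 7.5, 150 mM NaCl, 0.5% NP-40 and 1 mM DTT with protease inhibitors and 1 µM trichostatin A. Leave out NAD+, which allows turnover and release.
- Preclear, save 5% as input, and incubate 200 to 300 µg of lysate with 5 to 10 µg of GST-SIRT2 or equimolar GST on 15 µl of beads for two to three hours at 4°C.
- Wash quickly three times, elute in sample buffer and blot, comparing each eluate with its own input. Aim for three independent replicates.

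Work out the conditions in a cell line or nerve lysate first to spare your primary cells. Also run bait without lysate, because the heavy fusion band near 70 kDa can cross-react or obscure a candidate of similar size.

A positive result shows that recombinant SIRT2 captures the endogenous enzyme from Schwann cell extract. To support the substrate claim, spend about half your money on an acetyl-lysine antibody, immunoprecipitate the candidate and see whether selective SIRT2 inhibition raises its acetylation.

Proximity ligation becomes the better choice if your committee requires evidence in intact cells, but only if both antibodies stain specifically, ideally checked by knockdown in an easier line. If the pull-down is still blank after three weeks, try co-IP from pooled cells crosslinked with 1 mM DSP for 30 minutes, capturing with the rabbit antibody and blotting with the mouse.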